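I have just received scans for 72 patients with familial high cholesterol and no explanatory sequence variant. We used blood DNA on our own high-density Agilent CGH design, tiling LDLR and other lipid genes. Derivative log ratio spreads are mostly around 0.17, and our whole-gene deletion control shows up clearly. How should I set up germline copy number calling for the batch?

Your noise level is fine, but that large control would pass any setting. It could reassure you about a strict threshold that misses half your real variants. Events covering a few probes often scrape past an ADM-2 score of 6, while a slight drift over dozens of probes can beat 8. Here is what I would do.

1. Leave the threshold at 6, with GC correction and centralization on and Fuzzy Zero off. Take everything with two or more probes and an absolute mean log2 ratio above 0.3.
2. Count the probes reaching +0.5 in each gain or −0.8 in each loss. Keep the call if at least a third qualify, insisting on two in three-probe calls. This matters most, as it removes drift while sparing most short variants.
3. Go through all the plots, even where nothing was called, and have a colleague do likewise.
4. Verify anything reportable by qPCR.

These cutoffs are not widely validated and are unsuitable for mosaicism. Add known single-exon controls, tally the confirmed and refuted calls each setting retains, and loosen step 2 if real ratios look compressed.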